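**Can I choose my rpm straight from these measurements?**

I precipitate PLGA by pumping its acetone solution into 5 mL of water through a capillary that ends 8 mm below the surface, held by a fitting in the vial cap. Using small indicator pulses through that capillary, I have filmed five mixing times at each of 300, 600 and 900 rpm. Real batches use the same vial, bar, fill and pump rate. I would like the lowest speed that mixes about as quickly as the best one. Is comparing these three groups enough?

**Best answer**

Plot all five times at each speed and compare the gaps between the means with the scatter among repeats. Shortlist the lowest speed whose time is acceptably close to the fastest. If the scatter is too wide to tell, film more repeats of those two settings. Work from the measured times, since they need not scale inversely with rpm.

A comparison of speeds alone can mislead when the feed drips through air. In a vial this small, a fall of a few centimetres can help as much as doubling the speed, provided the stirring is strong enough, and then height and speed need testing together. Your capillary discharges under the surface at a fixed position. Nothing falls, so there is no fall height to add to the design, and your three groups answer the question.

Go ahead and make particles at the shortlisted speed. Measure their size, polydispersity and yield, because an indicator pulse only approximates a sustained polymer feed. If the product meets your specification, adopt that speed and record the capillary position with it.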